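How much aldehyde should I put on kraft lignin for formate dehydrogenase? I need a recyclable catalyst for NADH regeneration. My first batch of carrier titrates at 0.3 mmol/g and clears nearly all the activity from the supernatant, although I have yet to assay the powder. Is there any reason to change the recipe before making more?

Move up to about 1.5 mmol/g. Sparse attachment points protect enzymes on inert supports, but lignin grabs protein by itself. Leaving it mostly bare can cost most of the activity you could have recovered, probably through hydrophobic contact. Your supernatant cannot reveal this, because inactivated enzyme leaves solution too.

Prepare a few densities and offer each 5 mg protein per gram for the same time. Include carrier whose aldehydes you have already reduced with sodium borohydride, since binding there reveals noncovalent adsorption. Rank the washed powders by activity per gram, and calculate recovery as bound specific activity divided by free specific activity.

If recovery is poor and the reduced carrier binds strongly, cover the backbone. Incubate aldehyde lignin overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and wash. Then bind the enzyme ionically for one hour in 10 mM phosphate at pH 8, and confirm that activity survives reuse.

Expect to recover under a fifth, and be prepared to change carriers. Evidence for the density effect is narrow, so let your own series decide.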